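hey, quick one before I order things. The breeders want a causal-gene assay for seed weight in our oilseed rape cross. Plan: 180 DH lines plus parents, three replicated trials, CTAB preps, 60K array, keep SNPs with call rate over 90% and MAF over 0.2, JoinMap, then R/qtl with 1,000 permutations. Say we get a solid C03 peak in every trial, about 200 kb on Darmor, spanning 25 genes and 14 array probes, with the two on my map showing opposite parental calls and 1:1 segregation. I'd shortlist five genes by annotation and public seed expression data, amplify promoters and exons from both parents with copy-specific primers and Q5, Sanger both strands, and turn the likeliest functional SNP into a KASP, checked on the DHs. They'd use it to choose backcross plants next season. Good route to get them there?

Before trusting the shortlist, I want to know whether the causal difference would survive each step leading to it. A peak in every trial is unlikely to be noise, and copy-specific primers should keep the A-genome homoeologues out of the sequences. The two mapped SNPs segregate cleanly, so I have little doubt that they track the region.

But fourteen probes lie there, and twelve never reached the map. They may simply be monomorphic or redundant, which would be unremarkable in one cross. However, oilseed rape often carries deletions and exchanges between its A and C genomes. A probe in a segment missing from one parent would fail in roughly half the DH lines, and your 90% call-rate filter would discard it. The two good markers do not exclude that, because they could flank the missing piece.

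If seed weight depends on gene presence or dosage, the later steps could miss it too. The gene might not make your five, a failed parental PCR could look like a primer problem, and Sanger reads would not reliably reveal extra copies. You would probably still find an attractive SNP nearby. Its KASP would pass the DH check, because 200 kb should contain only a few crossovers at most among 180 lines, as a rough estimate. Almost any variant there would predict seed weight equally well. That makes it useful for this backcross, but potentially misleading in other material.

I would keep the mapping and make two changes. First, before ordering primers, inspect the unfiltered calls and intensities for all fourteen probes, following any failures or shifts that track the peak with parental sequencing depth, and targeting the structural variant if confirmed. Second, give the breeders the assay as a linked marker for this cross until recombinants or functional tests establish the gene. I am unsure whether a structural variant is present, but confident that the DH check cannot demonstrate causation.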